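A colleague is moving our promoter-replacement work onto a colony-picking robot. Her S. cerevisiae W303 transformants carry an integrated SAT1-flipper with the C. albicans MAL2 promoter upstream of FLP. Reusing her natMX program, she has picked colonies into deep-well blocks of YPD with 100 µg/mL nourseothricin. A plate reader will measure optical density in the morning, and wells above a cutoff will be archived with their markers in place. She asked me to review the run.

Each density reading will reflect how well a clone multiplies in selective liquid, and with this cassette even correct S. cerevisiae clones do that poorly. The cutoff may therefore reject the strains she wants. Removing the drug would create another problem, since FLP is not reliably repressed by glucose and cells lacking the cassette could build up.

She should keep the source plates and have the robot transfer onto YPD agar with 10 or 75 µg/mL nourseothricin. Streaking the parent alongside the transformants will establish a suitable dose, which cannot be assumed from natMX. Purified colonies can then be spread into patches about 2 cm square, incubated at 28–30 °C for a day or two, and scraped into 15% glycerol for the −80 °C archive. Acceptance should rest on both junction PCRs, together with a flanking PCR to reveal excised copies.

How strongly broth limits growth, and how that varies with dose, has not been reported, so there is no basis for simply lowering her cutoff. Genotyping the source colonies of faint wells would show whether it excludes correct clones.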